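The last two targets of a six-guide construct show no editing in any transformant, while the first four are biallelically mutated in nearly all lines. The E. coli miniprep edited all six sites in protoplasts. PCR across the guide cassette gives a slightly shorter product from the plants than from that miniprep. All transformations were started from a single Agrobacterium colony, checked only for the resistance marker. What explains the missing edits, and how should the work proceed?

Most likely, the last two guides were deleted in the Agrobacterium colony you used. Repeated promoters, scaffolds or direct repeats can recombine, and one rearranged founder would give every plant the same shortened cassette. The protoplast result shows that the guides themselves work.

Sequence the short plant product, and run the cassette PCR on the Agrobacterium stock beside the miniprep.

- If the stock gives only the short band, discard it and retransform.
- If it gives both bands, it is mixed or still rearranging, so start afresh too.
- If the miniprep also has a faint short band, reisolate the plasmid in a stable E. coli strain at 30°C first.

Screen six to eight new Agrobacterium colonies across the cassette, and confirm two by whole-plasmid sequencing, after rescue into E. coli if needed. Freeze stocks immediately, minimise subculturing and check each infection culture. If deletions recur, use a recA-deficient strain such as AGL1, vary the repeated parts or split the guides between two constructs.

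Keep the existing plants, since they are four-sixths finished. You can retransform a T-DNA-free descendant with guides five and six, or use a second selectable marker to avoid waiting for segregation. If generations are slow, repeating the transformation with a verified six-guide clone is probably quicker.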